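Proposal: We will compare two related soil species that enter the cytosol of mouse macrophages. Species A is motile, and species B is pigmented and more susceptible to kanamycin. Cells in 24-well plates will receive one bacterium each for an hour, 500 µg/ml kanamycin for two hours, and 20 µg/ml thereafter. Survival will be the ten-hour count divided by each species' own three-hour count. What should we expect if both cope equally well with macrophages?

Review: Most readers will worry that motility changes uptake, but dividing by each species' own baseline allows for that. My concern is that the measured interval is spent in a substance to which the two groups respond unequally. The design trusts the cell membrane to keep that substance away from them, yet cells continually internalise fluid. If enough gets through, identical treatment imposes unequal harm.

Here the substance is the maintenance kanamycin, which probably reaches the bacteria following pinocytosis. Seven hours at 20 µg/ml can depress intracellular counts even when that concentration does little in medium alone. I would expect both ratios to be too low, and B's more so. You could report a survival defect in B that is entirely due to the antibiotic, and there is no established factor for correcting it.

Please end the drug exposure at three hours, having confirmed that the kill dose eliminates both species in culture medium. Wash each well three times with 1 ml of warm drug-free medium, take the baseline, and continue in 500 µl of complete medium without any antibiotic. Plate supernatants after the washes, at intermediate times and just before lysis. Their counts per well should remain small relative to the lysates. If a pilot shows otherwise, improve the kill and washes, replace the medium periodically, or finish earlier.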